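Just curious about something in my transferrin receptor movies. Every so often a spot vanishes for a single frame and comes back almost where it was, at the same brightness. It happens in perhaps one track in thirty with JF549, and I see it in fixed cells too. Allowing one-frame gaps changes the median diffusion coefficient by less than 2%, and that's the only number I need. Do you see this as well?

I don't run experiments myself, but this is familiar behavior in single-molecule movies, and nothing is wrong. It is most likely brief blinking, which even JF549 does occasionally. Seeing it in fixed cells argues against trafficking, and a return at the same place and brightness fits the same molecule coming back on. A spot dipping just below the detection threshold gives a similar gap, and you would handle it the same way.

A shift of under 2% is probably well within your variation between cells, so I would settle the analysis like this:

1. Keep one-frame gap closing on, since it stops a blink from splitting a good track. Longer gaps would gain you little and invite false links.
2. Make sure a step across a gap counts as two frame intervals. This mainly matters in homemade scripts that use row order instead of frame number.
3. Use the same setting for every condition, and note in your methods that it changed the median diffusion coefficient by less than 2%.

There is no need to change the dye, buffer or laser power, and you can use the number you already have.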